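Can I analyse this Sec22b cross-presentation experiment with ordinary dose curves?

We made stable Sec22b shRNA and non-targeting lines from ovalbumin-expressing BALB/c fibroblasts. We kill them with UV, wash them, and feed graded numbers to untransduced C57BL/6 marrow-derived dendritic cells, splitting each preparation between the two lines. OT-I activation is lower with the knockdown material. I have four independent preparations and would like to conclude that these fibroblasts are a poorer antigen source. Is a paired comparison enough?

Yes, a paired comparison suits this design.

Sec22b experiments need extra care when the hairpin is expressed in the dendritic cells themselves. There it can deplete IRAP/syntaxin 6 storage endosomes, and IRAP loss can impair cross-presentation independently of ER delivery. Your hairpin is in the dead fibroblasts. The presenting cells are untransduced and come from the same preparation in both arms, so they start with the same endosomes. You have no need to image those against Sec22b.

Proceed in the usual way:

1. Confirm knockdown in the fibroblasts, and check that you counted the two lines alike and killed them to a similar extent.
2. Check the routine controls. T cells with unfed dendritic cells give your background, and peptide-pulsed dendritic cells show that the T cells respond. Fibroblasts with T cells alone should give no response, since BALB/c cells lack the H-2Kb that OT-I cells require.
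3. Average technical wells and subtract the background for each preparation.
4. Plot activation against the logarithm of fibroblast number, keeping the two curves from each preparation together. Make sure the range includes doses below the plateau.
5. Reduce each curve to one summary, such as its area over the shared dose range. Use the same summary throughout.
6. Subtract the control value from the knockdown value within each preparation. Report all four differences, their mean and its 95% confidence interval. With four pairs, that interval is the mean plus or minus 3.18 times the standard error of the differences, assuming they are roughly normal.

A consistent reduction supports your statement that the knockdown line is a poorer antigen source. To learn why, compare ovalbumin content and uptake of the dead cells. As with any shRNA, use a second hairpin or rescue in the fibroblasts before assigning the difference specifically to Sec22b.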